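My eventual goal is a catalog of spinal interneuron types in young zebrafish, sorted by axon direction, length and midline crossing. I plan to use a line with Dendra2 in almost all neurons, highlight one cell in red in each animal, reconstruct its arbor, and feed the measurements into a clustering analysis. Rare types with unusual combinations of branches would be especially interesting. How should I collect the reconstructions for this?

Each reconstruction arises when light converts Dendra2 in a soma, red protein spreads into the processes, and I trace whatever is red. The tracing therefore includes any other cell that the light converted. In a crowded cord, the customary 405 nm beam can mark cells at other depths. An ascending neuron lying over a descending one could enter my catalog as a rare type with two branches, and clustering would not reveal the mistake.

So the labeling has to be settled first. Simultaneous blue and red illumination, called primed conversion, can mark one neuron in this tissue with negligible signal in adjacent cells, using an FV1200 with no added filter.

1. I'll fit the 60x silicone objective, NA 1.30. Lenses of NA 1.05–1.25 give zones roughly two to three times as wide. They differ in more than NA, so I'll copy the lens that works.
2. I'll mount each fish with the intended cell near the coverslip. In shallow gel the zone is about a third as thick as with 405 nm, but it roughly doubles between 20 and 50 µm deep, and tissue may differ.
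3. I'll measure power at the sample and set 2–4 µW of 473 nm and 1–2 mW of 635 nm.
4. I'll run both beams together over a 4–5 µm circle on the cell body, at 2 µs per pixel, for several seconds to a minute.
5. Before collecting catalog data, I'll mark several cells this way and several with 405 nm in a spare animal, at the depths I intend to sample, matching their red brightness below saturation.
6. I'll examine side views for additional red somata.

Where both methods give isolated cells, 405 nm will do. Where both spread, I'll move to shallower targets. Where only the paired beams give isolated cells, I'll use primed conversion, and only arbors from a lone red soma will go into the clustering.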